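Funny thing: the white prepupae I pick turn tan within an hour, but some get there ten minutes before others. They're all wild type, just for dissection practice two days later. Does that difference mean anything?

No, that's normal. The white stage lasts up to about an hour, so the animals were slightly different ages when you picked them, and tanning speed varies a little too. Ten minutes won't make a visible difference two days later.

Just note the picking time and keep them at 25°C on damp filter paper in a covered dish, and they'll be ready for your practice.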